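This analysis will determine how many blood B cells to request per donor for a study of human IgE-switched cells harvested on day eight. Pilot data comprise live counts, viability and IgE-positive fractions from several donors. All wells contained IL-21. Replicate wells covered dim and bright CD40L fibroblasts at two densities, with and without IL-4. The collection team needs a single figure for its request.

In these cultures, the better feeder depends on whether IL-4 is present. Even 1 ng/mL can depress survival and yield, particularly with high CD40L. Averaging expansion across all wells could therefore select the wrong feeder and leave the study short of cells.

1. We will code IL-4 (A) and expression (B) as −1/+1 and fit y = b0 + b1·A + b2·B + b12·A·B, adding donor and supported density terms.
2. We will plot wells separately by IL-4 status. With IL-4, the bright-minus-dim difference is 2(b2 + b12). We expect plentiful dim feeders to give better survival and expansion.
3. Using only the chosen IL-4-containing condition, we will calculate input as the required IgE-positive cells divided by the product of live fold expansion and IgE-positive fraction.
4. We will confirm the recipe in new donors before submitting the request, since evidence across donors and feeder clones is thin.

If yield is inadequate, we will titrate IL-4 from 0.1 ng/mL, given only at seeding. Any cultures grown solely for numbers will omit it.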